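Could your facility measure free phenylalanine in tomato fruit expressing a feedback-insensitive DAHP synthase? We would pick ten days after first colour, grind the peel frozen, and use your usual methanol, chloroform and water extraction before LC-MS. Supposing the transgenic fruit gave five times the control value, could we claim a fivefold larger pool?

That claim would need another measurement. Your modification may pile up a compound just one easy reaction away from the analyte. Sample preparation can drive such reactions, and the detector cannot tell when a molecule was made. Sequencing has a similar problem: in some libraries the copying enzyme possibly acts on its own primer, producing artifacts that pass for real RNA tags.

Our suspect is arogenate, which becomes phenylalanine in even mild acidity. In Arabidopsis with this enzyme deregulated, unbuffered extraction inflates phenylalanine up to sixfold. If your fruit also accumulates arogenate, the apparent gain will be too large, though we cannot predict by how much.

Let us split each extract. We would partition one aliquot with water and the other with cold 1% 2-amino-2-methyl-1-propanol at pH 10, redissolving the latter in 80% methanol with 1 mM NaOH. Higher phenylalanine and lower arogenate with water would indicate conversion. Because arogenate also yields phenylalanine ions inside the spectrometer, we would separate the two by zwitterionic HILIC. Base your claim on the alkaline aliquot's peak at the phenylalanine standard's retention time.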